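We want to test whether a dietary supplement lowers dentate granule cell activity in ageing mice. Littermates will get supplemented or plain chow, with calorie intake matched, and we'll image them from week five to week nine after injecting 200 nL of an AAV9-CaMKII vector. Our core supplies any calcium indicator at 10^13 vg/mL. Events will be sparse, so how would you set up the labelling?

Most people would worry that the groups will eat different amounts, but your matched intake covers that. I'm more interested in the fact that both groups will have a reporter working inside the cells whose function you're comparing. When a reporter acts on its target, the control becomes a treated group too, and the room for another treatment to act changes. In a misshapen yeast mutant, the actin marker Lifeact can partly restore shape, probably by altering actin turnover, and so may conceal a supplement's benefit.

Your reporter could move the baseline the other way, towards disease. GCaMP6s makes granule cells more excitable, possibly by buffering calcium. The diet's benefit might be swamped, or you might report an effect on ageing that is really protection from your indicator.

Sparse events will tempt you towards GCaMP6s or jGCaMP8s, but strong viral expression of either in these cells can cause generalized seizures, usually six to eight weeks after injection. GCaMP6f delivered similarly almost never does, so take it despite the lost sensitivity. Run a nine-week dilution pilot in implanted mice of your chosen age, and use the least virus that gives workable signals. Give those mice and GFP controls 24–48 hours of EEG, EMG and video every week, since brief imaging sessions can miss seizures.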